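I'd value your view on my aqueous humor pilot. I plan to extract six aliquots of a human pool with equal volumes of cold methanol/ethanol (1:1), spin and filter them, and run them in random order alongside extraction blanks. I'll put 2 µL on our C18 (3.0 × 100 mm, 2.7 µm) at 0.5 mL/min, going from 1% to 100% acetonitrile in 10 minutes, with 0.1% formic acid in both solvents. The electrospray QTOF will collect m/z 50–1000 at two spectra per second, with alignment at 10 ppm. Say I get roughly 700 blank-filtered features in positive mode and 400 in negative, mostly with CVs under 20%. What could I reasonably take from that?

Your injection contains only about 1 µL of aqueous humor, which helps in judging whether a ten-minute gradient would crowd metabolites together and suppress their ionisation. That volume carries roughly 9 µg of salt and under a microgram of protein even before precipitation, a light load for this column. The void volume is roughly 0.4 mL, so salt leaves at about 0.8 minutes, alongside much of the glucose, lactate, ascorbate and polar amino acids. Suppression will be real there. Across the remaining gradient, peaks roughly five seconds wide give about a hundred resolvable slots, each holding a handful of mostly dilute features that the QTOF separates by mass. That is unlikely to spoil the overall count or repeatability.

I also checked whether acquisition keeps up. Two spectra per second gives about ten points across such a peak, enough for integration, and 10 ppm comfortably covers a calibrated QTOF's usual error of a few ppm.

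You could reasonably conclude that the extraction and short run give a repeatable fingerprint with credible coverage for this dilute fluid, good enough to proceed to a comparative study. Because you extract six aliquots separately, the CVs cover both preparation and measurement within that batch. The 1,100 features will include adducts, fragments and overlap between modes, so they probably represent a few hundred compounds at most, with identities still to be established. I would keep the method, use the pool as your ongoing quality control, and interpret features at the solvent front more cautiously.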